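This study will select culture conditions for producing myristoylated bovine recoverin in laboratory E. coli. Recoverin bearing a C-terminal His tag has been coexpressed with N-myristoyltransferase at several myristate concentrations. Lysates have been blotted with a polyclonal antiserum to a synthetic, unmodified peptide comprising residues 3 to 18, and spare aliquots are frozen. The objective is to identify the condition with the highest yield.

**Primary measure.** Total yield will be read from anti-His blots. An antiserum to an unmodified N-terminal peptide may give little or no band with myristoylated protein, so the best culture could appear to be the worst. Polyclonality, SDS treatment and the omission of Gly2 from the immunogen do not ensure equal detection. Because support for this concern is limited to a single serum, ours will be calibrated.

**Standards.** The same construct will be purified from cells grown with and without the transferase. The modified standard will be accepted if intact mass shows a 210 Da increase with negligible unmodified material. Cysteine mutants, which are needed where neighboring palmitoylation could confound the comparison, are unnecessary in this bacterial system.

**Calibration.** Twofold dilutions of each standard will be probed with the antiserum and with anti-His. Only bands in the linear range of both will be used. Weak antiserum signal alongside strong His signal will be interpreted as masking.

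**Calculation.** Each antiserum-to-His ratio will be divided by the ratio for the unmodified standard. The result is called r for the fully modified standard and R for a culture.

**Decision rules.** If r is close to one, either antibody can measure total yield, and mass spectrometry will establish the extent of modification. If r is close to zero, the antiserum will be treated as a reporter of unmyristoylated recoverin, with the unmodified fraction estimated as f = (R − r)/(1 − r). Cultures will then be ranked by total yield multiplied by (1 − f).

**Validation.** The formula assumes that signals add linearly and will first be tested on known mixtures of the standards. A blank antiserum lane will never count as evidence of myristoylation unless the His band is present.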